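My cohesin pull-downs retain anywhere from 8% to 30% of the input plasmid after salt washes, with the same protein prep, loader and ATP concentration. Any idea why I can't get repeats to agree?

My best bet is variation in capture and washing. To check, split one large loading reaction into three pull-downs, and process three separately assembled reactions alongside. Scatter among the split samples points to recovery, while scatter only among the separate ones points to assembly. If both sets agree, look at what changes between days.

I'd work through the causes in this order:

1. Bead handling varies easily. Resuspend the stock before every withdrawal, fix the number, duration and temperature of washes, and never let the beads dry. Blot a fraction for cohesin to see whether DNA recovery tracks capture.
2. Final salt may be drifting. Loading is salt sensitive, so count what the protein storage buffers contribute, hold the total near 50 mM, and use a master mix.
3. Aliquots may differ in activity, especially the loader. Use single-use aliquots of protein and ATP, with a consistent time between thawing and starting.
4. The plasmid may vary. Use one batch and check it on a gel, since linear molecules slide out of cohesin.
5. Quantification can add scatter. Run an input dilution series on every gel, avoid saturation, and skip ethanol precipitation if possible.

If day-to-day differences remain, include duplicate reference reactions in every experiment and normalize to them, comparing conditions over at least three days.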